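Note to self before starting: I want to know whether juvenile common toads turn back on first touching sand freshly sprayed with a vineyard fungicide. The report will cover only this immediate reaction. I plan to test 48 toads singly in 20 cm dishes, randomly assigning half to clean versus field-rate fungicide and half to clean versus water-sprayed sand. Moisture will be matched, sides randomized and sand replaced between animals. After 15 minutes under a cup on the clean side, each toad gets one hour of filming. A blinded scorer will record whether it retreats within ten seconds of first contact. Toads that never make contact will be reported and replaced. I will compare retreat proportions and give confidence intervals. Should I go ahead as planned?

Ten seconds is short, so consider first whether a toad could respond within it. Systemic poisoning would probably take minutes to hours, but toads are known to sample substrates through their ventral skin, and sensory irritation can act within seconds. The window could miss avoidance that develops after uptake, yet your report covers only the immediate reaction, so that objection falls away.

The fifteen-minute wait might change the stimulus. A typical spray volume of 400 litres per hectare puts about 0.6 mL on half of your dish, and some of that water will evaporate. The residue stays, though, just as on freshly sprayed ground, and moisture is matched. Dissolved material diffuses only a few millimetres in an hour, so the boundary should remain sharp relative to a toad. Vapour could cross the dish sooner and discourage approach, which would make replacement selective. Most fungicide active ingredients are barely volatile, and if a formulation solvent did keep toads away, your reported numbers of non-contacting animals would show the imbalance.

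A small dish also produces plenty of turning for innocent reasons, including the wall, a change of texture or a fright when the cup lifts. These apply equally to toads meeting water-sprayed sand, so your comparison accounts for them. Random sides deal with directional cues, fresh sand removes trails, and blinding protects the judgement of what counts as retreat. Because only the first contact counts, learning and accumulating toxicity cannot feed back into the score. The boundary is at most 10 cm away, so an hour should give most animals time to reach it.

What remains is precision. With 24 toads per group, the 95% interval on the difference will extend roughly 25 percentage points each way. Retreat rising from 20% to 60% would be detected about four times in five, whereas a mild effect would stay uncertain, as your confidence intervals will make plain.

I am fairly sure the experiment answers the narrow question you have set. Yes, go ahead as planned.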